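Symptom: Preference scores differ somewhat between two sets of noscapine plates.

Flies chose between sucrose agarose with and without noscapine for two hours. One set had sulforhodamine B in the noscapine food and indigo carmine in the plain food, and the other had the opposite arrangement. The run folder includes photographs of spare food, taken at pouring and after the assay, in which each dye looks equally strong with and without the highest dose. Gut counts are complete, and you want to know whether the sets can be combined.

Combining reversed colors is unsafe when one food makes a dye hard to see. Papaverine can do this to indigo carmine, concealing meals of the drug food, so papaverine is always given the red dye. Here the compound is noscapine. Although it is a related alkaloid, that effect has not been reported for it, and your photographs show both dyes lasting through the run at the highest dose. Keep the swap and combine the sets as usual.

1. Translate colors into foods for each plate. Red flies ate only noscapine food in the first set, and blue flies ate only noscapine food in the second. Purple flies ate both foods in either set.
2. Confirm your scoring with the routine detection control, in which flies receive each dyed food alone and are dissected. Since the food holds its color, a faint gut points toward a small meal.
3. Divide colored flies by all flies to obtain participation. Count uncolored flies as nonfeeders, and retain plates with at least 50% participation, applying the same rule to both sets.
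4. Calculate each retained plate's index as (noscapine only − plain only)/(noscapine only + plain only + both). A value below zero indicates avoidance. Check that the spreadsheet reverses the color columns for the second set.
5. Find the mean index for each set, then average those two means. Equal weighting keeps the design balanced if one set has lost more plates.
6. Report the combined index, the variation among plates and participation, along with any exclusions.

A modest gap between the sets can come from ordinary plate variation or from a liking for one dye. Plates offering red sucrose against blue sucrose will reveal such a liking, and the swap is there to cancel it. Discarding the blue noscapine plates would waste half the experiment and leave any dye preference in your answer.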